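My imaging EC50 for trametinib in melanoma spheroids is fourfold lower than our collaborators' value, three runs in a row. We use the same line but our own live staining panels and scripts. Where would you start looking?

I'd start by swapping raw images and running each set through both scripts. A consistent fourfold shift suggests a systematic difference, and this costs no bench time. If the EC50 follows the script, it's the analysis. If it follows the images, it's staining, acquisition or culture. Should the panels be incompatible with each other's scripts, compare brightfield area.

My best bet is that you're measuring different responses. Trametinib often arrests growth well below the concentrations that kill, so area or total live signal can give a much lower EC50 than dead-cell fraction. Agree on one metric, the same normalization and the same curve constraints. Check especially whether you both report the fitted midpoint or the concentration giving 50% of vehicle, since those diverge when the curve plateaus partway down.

Next I'd look at the panels, particularly any dye present throughout treatment. Prolonged Hoechst or DRAQ5 exposure, some mitochondrial dyes and repeated illumination can stress cells and shift sensitivity. Run one plate with a shared dilution series, say ten threefold steps down from 1 µM in triplicate, using your panel, their panel and no stain. Read brightfield size and then ATP across all three. A shift in those readouts with one panel means the staining is changing the biology, so add it only at the endpoint or replace the offending dye.

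If that agrees, compare treatment duration, spheroid size at dosing, serum and matrix. Growth factors can blunt MEK inhibition, and faster-growing controls make a cytostatic drug look more potent. An image at dosing lets you calculate growth-rate-corrected GR50 values. Swap drug aliquots too, because trametinib dissolves poorly and precipitation in their stock would raise their apparent EC50.

If the gap survives all that, exchange cells, with STR and mycoplasma checks, as the same line can drift between labs. Until it's resolved, report each value with its endpoint, since both may be correct.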